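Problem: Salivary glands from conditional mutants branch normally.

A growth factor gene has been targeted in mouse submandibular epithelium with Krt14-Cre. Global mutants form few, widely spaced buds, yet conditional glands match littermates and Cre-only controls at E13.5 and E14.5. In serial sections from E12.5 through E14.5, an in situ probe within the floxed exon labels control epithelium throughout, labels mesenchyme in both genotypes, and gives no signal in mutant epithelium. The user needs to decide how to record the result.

A hasty verdict of "inconclusive, Cre probably failed" would throw away a sound negative result. That suspicion is justified when deletion is unmeasured, partial or supported only by a reporter. In those cases, remaining cells may secrete enough factor to hide a defect, and another driver, even a later one, may bring it out.

Here the probe lies within the floxed exon, and the epithelial signal is gone from the initial bud stage onward. Signal in the adjacent mesenchyme shows that the assay worked in those same sections. Loss has therefore been demonstrated in the right place and at the right time, and the usual reading applies.

1. Save the mutant and control sections as evidence of deletion, noting the probe position and the stages covered.

2. Quantify the features that are altered in the global mutant. Count buds, and measure branch angles and spacing relative to gland size in stage-matched embryos.

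3. Summarize each stage separately, keeping Cre-only controls as their own group. Treat the embryo as the unit, give confidence intervals for the differences, and state the fraction of embryos with any defect.

4. Record the finding as: "Epithelial expression of this gene is dispensable for submandibular bud number and branching pattern through E14.5." Later maturation and saliva production fall outside this claim.

5. Move on to the biological question. The mesenchyme still expresses the gene, so delete it there, alone and together with the epithelium, to test whether that source is needed or compensates. A combined deletion with a paralog can test redundancy in the same way.

There is little to gain from a second epithelial driver or a flox/null cross in this case. Experience with any given Cre line is mixed from lab to lab, so confirm loss with an exon probe again whenever you begin work on a different floxed gene.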